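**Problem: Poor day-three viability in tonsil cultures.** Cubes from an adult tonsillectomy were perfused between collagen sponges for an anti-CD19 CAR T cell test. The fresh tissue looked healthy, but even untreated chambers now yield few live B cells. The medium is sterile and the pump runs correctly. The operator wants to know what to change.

**Likely cause:** Sponges allow lymphocytes to escape into the flowing medium, and viability suffers.

**Fix:** Replace the sponges with 300 µL of 0.5% agarose, applied at 40 °C around four 3 mm cubes. Let it set, then perfuse. Add CAR T cells to the medium after one day, leaving the gel on. Despite its fine pores, a few get into the tissue and measurably reduce B cells within two days, relative to untransduced controls.

**Check:** Supporting evidence is limited, so verify retention as tissue cells / (tissue cells + medium cells).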